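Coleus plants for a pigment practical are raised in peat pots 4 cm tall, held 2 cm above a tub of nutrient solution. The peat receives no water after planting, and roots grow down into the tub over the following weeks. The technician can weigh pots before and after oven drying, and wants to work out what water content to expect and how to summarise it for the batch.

A pot's water content depends on whether a continuous liquid path joins it to the solution. As few as three wet roots, pulled together by surface tension, enclose such a path.

Balancing surface tension against the weight of water in a fully wettable channel gives a rise of about h = 15/r, with height and radius in millimetres. Crossing 20 mm therefore requires a radius below about 0.75 mm, which touching roots readily provide.

Once connected, peat approaches a suction of 0.1 kPa per centimetre above the solution, or 0.2 to 0.6 kPa in these pots. Such weak suction leaves peat near saturation, at roughly 70% water by volume or more, provided the wick keeps up with losses. Unconnected peat simply dries.

The batch mean thus blends very different states and shifts as bundles form. Instead, classify undisturbed pots as unconnected, separately rooted or bundled, both early and after establishment. Report each class's frequency and its moisture, calculated as 100 × grams lost / pot volume in cubic centimetres. The expected value is unverified for coleus, so rely on those weighings.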